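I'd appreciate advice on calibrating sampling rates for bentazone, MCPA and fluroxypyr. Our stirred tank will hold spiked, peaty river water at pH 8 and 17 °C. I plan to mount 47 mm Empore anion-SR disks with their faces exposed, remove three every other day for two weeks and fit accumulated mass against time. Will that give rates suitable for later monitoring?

Fit 0.2 µm polyethersulphone membranes over the disks first. In tanks like yours, bare disks can, anecdotally, start losing integrity after about a week, making later retrievals awkward to process. The membrane causes no noticeable lag for these herbicides.

If bare disks are essential, test how long they last in your water and initially try them for one-to-four-day screening, a provisional window for field use. For this calibration, use covered disks, fit only the near-linear period (roughly ten days for fluroxypyr) and monitor with the same assembly.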